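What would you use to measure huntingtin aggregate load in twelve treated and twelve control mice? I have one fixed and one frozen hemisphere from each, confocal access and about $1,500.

I'd use immunofluorescence on the fixed hemispheres as the main measure, backed by a filter trap assay on the frozen ones. Imaging gives inclusion number, size and location, while the filter trap independently measures SDS-insoluble huntingtin.

- For imaging, cut 30 µm sections and stain six evenly spaced, matched sections per mouse with EM48 (start at 1:500) or MW8, plus NeuN and DAPI. Take three or four stacks per section in striatum and cortex at fixed, unsaturated settings, then measure inclusions per neuron and their size in Fiji. One clone can miss some inclusions or label only their rims, so first co-stain a few spare sections from each group with a proline-repeat antibody from another host species, without retrieval. If it reveals extra inclusions, use both and count those seen in either channel.
- For the filter trap, homogenize the same regions, heat in 2% SDS with DTT, and draw through 0.2 µm cellulose acetate. Wash with 0.1% SDS and probe for huntingtin. Load a dilution series, roughly 5 to 40 µg, because the signal saturates easily.

Allow about $900 for antibodies and $300 for membrane and consumables, and borrow the dot blot manifold. Confocal fees could take the rest.

Code the samples, mix groups within each batch, include wild-type tissue if you can, and analyze one value per mouse per region.

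If you expect treatment to shift aggregate size, agarose gel electrophoresis (AGERA) is a cheap and more informative alternative to the filter trap. HTRF or MSD assays are better for small, early aggregates, but probably fit your budget only through a collaborator.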